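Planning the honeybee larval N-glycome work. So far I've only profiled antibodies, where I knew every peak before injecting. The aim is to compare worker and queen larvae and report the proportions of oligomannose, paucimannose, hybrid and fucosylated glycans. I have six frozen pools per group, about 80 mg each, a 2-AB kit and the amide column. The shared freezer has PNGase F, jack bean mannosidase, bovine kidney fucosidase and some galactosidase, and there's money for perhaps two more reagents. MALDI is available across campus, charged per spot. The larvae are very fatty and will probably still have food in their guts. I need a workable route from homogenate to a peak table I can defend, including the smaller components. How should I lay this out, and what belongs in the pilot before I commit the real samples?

I'd buy PNGase A, since PNGase F misses insect core α1,3-fucosylated glycans, and β-N-acetylglucosaminidase to identify GlcNAc-terminated hybrids. Borrow or cheaply add pepsin to make the small glycopeptides PNGase A needs. Pilot on spare larvae.

1. Match developmental stages, rinse, and remove guts if feasible. Profile larval food too, because royal jelly glycoproteins could mimic a caste difference.
2. Heat-inactivate, homogenise and delipidate with chloroform/methanol, keeping the protein.
3. Digest with pepsin at pH 2 and 37 °C overnight, then clean up the glycopeptides.
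4. Release overnight with PNGase A at pH 5. Pass through C18, desalt on graphitised carbon and label with 2-AB.
5. Run HILIC with dextran, collecting fractions from one combined sample for MALDI to limit spots.
6. Support assignments with separate mannosidase, glucosaminidase, fucosidase and galactosidase digests. Bovine kidney fucosidase removes core α1,3-fucose poorly, so resistance doesn't exclude fucose. It can also carry trace glucosaminidase, which overnight may shift minor hybrids or expose them to mannosidase, mimicking fucosylation. Confirm by mass (fucose adds 146.06 Da, GlcNAc 203.08). Use MS/MS for ambiguous hybrids and possible phosphoethanolamine modifications.

The pilot should include three preparations of one homogenate, a process blank, a PNGase F comparison, RNase B, and horseradish peroxidase, if you can borrow some, to prove PNGase A activity. Test the fucosidase on afucosylated G0 under your conditions. If GlcNAc comes off, use a shorter digest that still cleaves G0F. Check that dye cleanup retains paucimannose glycans, and use dilutions to set a quantitation limit at about 20% CV.

Then randomise the twelve pools across batches. Report GU, composition, evidence and undigested percentage area, leaving unresolved peaks labelled as such. Total confirmed fucosylation separately, since it overlaps the other classes.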